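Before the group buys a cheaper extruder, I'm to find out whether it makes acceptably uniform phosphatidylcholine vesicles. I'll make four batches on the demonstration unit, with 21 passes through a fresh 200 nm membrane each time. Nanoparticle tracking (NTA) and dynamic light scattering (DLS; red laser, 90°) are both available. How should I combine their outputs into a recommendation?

Membrane wear would ordinarily cloud such a test, but each batch gets a new one.

The awkward part is that one method counts particles while the other weights them by their light, so I'm tempted to put both on one basis. Yet reweighting changes width as well as position. Where the multiplier rises and then falls across the data, it can squeeze out the very extremes I'm looking for.

The thin-shell intensity weight has that shape here, topping out near 225 nm and dropping to nothing near 350 nm. That probably accounts for converted relative variances typically coming out about 40% short of the DLS polydispersity index (PDI). The means match no better, and I could end up recommending a poor extruder.

I'll therefore leave NTA weighted by number. For each batch I'll run iterative maximum likelihood from a uniform distribution until chi-squared shifts by less than 1%. The mean goes beside the DLS cumulant diameter, and the variance over the squared mean goes beside PDI, which it should usually match within 0.05. I'll recommend buying only if those two widths together support uniformity across the batches.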